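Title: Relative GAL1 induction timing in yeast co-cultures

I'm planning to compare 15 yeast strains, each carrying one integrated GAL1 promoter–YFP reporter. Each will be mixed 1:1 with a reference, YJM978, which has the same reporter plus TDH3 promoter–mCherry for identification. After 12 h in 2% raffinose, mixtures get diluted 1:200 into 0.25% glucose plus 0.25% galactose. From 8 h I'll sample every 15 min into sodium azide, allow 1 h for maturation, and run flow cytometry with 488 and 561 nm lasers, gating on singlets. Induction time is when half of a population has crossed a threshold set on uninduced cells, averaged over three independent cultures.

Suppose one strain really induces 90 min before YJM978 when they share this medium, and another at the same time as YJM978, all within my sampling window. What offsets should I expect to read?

Each offset is a difference between two populations in the same culture. They experience the same glucose depletion, galactose concentration, temperature and sampling times, so variation between flasks largely drops out of the comparison.

The step worth thinking through is the delay between promoter activation and a cell being scored as positive. YFP must accumulate and mature, and azide may not halt all activity instantly. To change the answer, though, these delays would have to differ between the strains by a good fraction of 90 minutes. Both carry the same fluorescent protein and spend the same hour in the same tube. Chromophore maturation needs oxygen but no cellular energy, so it proceeds in both. GAL1 also rises so far above its uninduced level that modest differences in brightness should shift threshold crossing only slightly. The delay therefore moves both curves by about the same amount and preserves the gap.

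Assigning cells to strains should be straightforward. TDH3-driven mCherry is bright under the 561 nm laser and contributes very little to the YFP channel under 488 nm excitation, while singlet gating removes most mixed pairs.

Sampling every 15 minutes places six intervals across a 90-minute difference. Interpolate each population's 50% crossing between neighbouring samples, subtract the reference time from the test strain's time within each culture, and average the three differences. Timing error from sampling should be smaller than one interval, and the replicates will show the biological scatter.

You should read about −90 minutes for the early strain, meaning 90 minutes ahead of YJM978, and about zero for the matched strain, each to within roughly 15 minutes.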